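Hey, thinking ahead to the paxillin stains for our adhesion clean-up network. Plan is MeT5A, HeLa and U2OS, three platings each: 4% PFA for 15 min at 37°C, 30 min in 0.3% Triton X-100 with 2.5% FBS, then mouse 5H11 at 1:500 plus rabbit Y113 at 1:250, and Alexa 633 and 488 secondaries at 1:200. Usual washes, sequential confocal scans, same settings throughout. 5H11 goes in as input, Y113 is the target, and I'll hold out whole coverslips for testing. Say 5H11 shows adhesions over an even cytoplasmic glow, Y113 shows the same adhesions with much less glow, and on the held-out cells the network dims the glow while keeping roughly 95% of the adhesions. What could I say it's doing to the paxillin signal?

The interpretation depends on what the glow contains. Paxillin exchanges between adhesions and a substantial cytosolic pool. Warm PFA crosslinks much of that pool before Triton removes the membranes, so real diffuse paxillin should remain. Detergent would strip it far more effectively if applied before or during fixation.

Nonspecific staining could add to it. The FBS block is light, fixed protein offers sites for antibody sticking, and dye conjugates can bind weakly on their own. To dominate, however, this would have to outshine an abundant genuine antigen. That is unlikely with an established monoclonal at 1:500, ordinary secondary dilutions and normal washes. Fixative autofluorescence is also a poor explanation, since it would affect the 488 channel more than the 633 channel, while confocal sectioning limits haze and sequential scanning limits bleed-through.

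The other risk is treating Y113 as the true distribution. Both antibodies encounter the same paxillin in the same cells, so their different contrast arises from binding or detection. Epitope accessibility can vary with conformation, phosphorylation, binding partners and crosslinking. A dimmer Y113 cytoplasm therefore does not show that the 5H11 glow is spurious. Paxillin knockdown would measure the specific fraction if that number were needed.

It is reasonable to say that the network suppresses diffuse cytoplasmic signal, probably largely real cytosolic paxillin with some background, while retaining roughly 95% of adhesions on held-out coverslips from these three lines. In effect, it converts 5H11 images to Y113-like contrast, which is useful for finding and segmenting adhesions. Because genuine signal is probably being removed, and retaining an adhesion does not guarantee preserving its intensity, paxillin amounts and adhesion-to-cytosol ratios should be measured on the original images.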